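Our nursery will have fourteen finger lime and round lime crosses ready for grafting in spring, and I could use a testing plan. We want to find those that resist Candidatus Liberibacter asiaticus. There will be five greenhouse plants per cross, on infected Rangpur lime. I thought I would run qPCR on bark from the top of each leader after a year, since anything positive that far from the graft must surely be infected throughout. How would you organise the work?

The bacterium moves with phloem sap, your scions will be joined to a standing source of it, and qPCR registers its DNA whether the cells are alive or dead. In Oceanian material on infected Rangpur lime, bark can be positive to the top of the shoot while leaves and forced regrowth remain negative and budwood does not transmit. Your leader samples could therefore eliminate the crosses you most want. Build the decision on leaves, transmission and regrowth instead.

At grafting, add sweet orange scions as susceptible controls, and confirm infection in every rootstock. Expect the sweet orange to develop positive leaves and to transmit through budwood.

Follow the leaves for 24 months. Use 0.5 g of midribs per extraction, and process any bark separately, at 0.3 g. Put 100 ng of DNA into each 16S qPCR. Read Ct values up to 34 as positive, those between 34 and 36 as suspect, and those over 36 as negative.

When bark amplifies, go back to that shoot and retest it together with its midribs and young flush, including susceptible and uninfected controls. Leaves that are reproducibly positive mean the plant is not fully resistant. A signal confined to the stem means it stays in the screen.

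Next, index the budwood. Graft two apical pieces, each 3–5 cm long, onto healthy sweet orange. Tip-prune the recipients after three months, and test 4–6 of their leaves at 12 and 24 months. If you have the facilities, add psyllid acquisition tests or test leaves from rooted cuttings, though cuttings from declining plants often won't root.

Leave regrowth until you have finished with the canopy. Cut the original scion to 5 cm above the union, wait 30 days, and test 5–10 new leaves.

Reserve bench space for all the stem-only plants, and take forward the crosses whose leaves, regrowth and graft recipients stay negative.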